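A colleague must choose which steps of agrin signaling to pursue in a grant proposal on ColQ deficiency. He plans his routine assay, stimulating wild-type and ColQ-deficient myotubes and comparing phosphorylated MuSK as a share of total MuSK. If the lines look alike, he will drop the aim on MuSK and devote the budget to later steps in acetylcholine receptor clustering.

This rule could discard the aim for the wrong reason. These deficient myotubes have normal total MuSK but roughly 40% less within agrin's reach, so a matching ratio accompanies substantially higher phosphorylation per surface receptor.

He should add unstimulated dishes of both lines, tag them with membrane-impermeable biotin, and blot streptavidin-captured MuSK against transferrin receptor. After confirming equal input totals, he should divide phospho/total by surface MuSK, both scaled to wild type. That index complements overall phosphorylation, which clustering follows more closely. I recommend retaining the aim until he has both values and the surface level.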